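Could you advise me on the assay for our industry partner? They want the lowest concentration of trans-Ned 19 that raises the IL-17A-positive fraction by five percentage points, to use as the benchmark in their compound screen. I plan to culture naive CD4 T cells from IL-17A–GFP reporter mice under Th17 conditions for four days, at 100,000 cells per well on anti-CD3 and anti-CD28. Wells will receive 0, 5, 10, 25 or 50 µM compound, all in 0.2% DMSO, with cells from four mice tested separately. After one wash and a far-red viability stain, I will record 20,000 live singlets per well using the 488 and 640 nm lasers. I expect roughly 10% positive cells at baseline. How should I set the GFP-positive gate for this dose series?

The usual choice is one gate, set on reporter-negative Th17 cells and applied to every dose. That works only if the compound leaves green background unchanged.

Dead cells are largely removed by the viability gate, the far-red dye should contribute negligible green signal, and DMSO is constant. Counting is also adequate: at 10% positive, the standard error is √(0.1 × 0.9 ÷ 20,000) = 0.0021, or about 0.2 percentage points.

The compound itself is harder to dismiss. Trans-Ned 19 is fluorescent and accumulates in acidic organelles. It is excited mainly in the ultraviolet, which favours a clean reading at 488 nm, but that does not establish that cells remain dark after four days at up to 50 µM and one wash. Retained compound, its products or altered cellular autofluorescence could push negative cells across a fixed gate. That would mimic dose-dependent IL-17A induction in all four mice and give the partner a falsely low benchmark. Vehicle-only controls cannot reveal it, while moving gates by eye on reporter samples could erase real induction of dim cells.

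The gate should therefore be set for each concentration using non-reporter cells of the same strain, polarized, dosed, washed and stained in parallel. With detector settings fixed, place each boundary at the 99.5th percentile of its matched control and subtract the residual positive fraction. If the controls overlap across doses, a common gate is justified. The benchmark is the lowest tested dose whose corrected increase over each mouse's own vehicle averages at least five points.

Any background shift should be greatest at 25 and 50 µM, although whether it will be large enough to matter is uncertain. Because a large shift could also hide dim GFP, confirm the benchmark dose by intracellular IL-17A staining in a spectrally separate channel before handing it over.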